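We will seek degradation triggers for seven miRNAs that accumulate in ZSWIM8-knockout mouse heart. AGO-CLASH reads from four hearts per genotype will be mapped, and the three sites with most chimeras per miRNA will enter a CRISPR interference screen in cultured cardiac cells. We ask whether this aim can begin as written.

The selection lets presence stand for function. Where function has further requirements, such a marker counts failures along with successes. In ageing mutant flies, a membrane stain can show long nerve branches whose synapses are deteriorating.

Your marker is the chimera, and the further requirement is usually extensive 3′ pairing. Counts can therefore promote ordinary targets and bury triggers, probably because they also reflect expression and ligation efficiency. An empty screen would tell you little.

Please use chimeras only to establish binding. Extend peaks about 10 nucleotides upstream, then require a perfect seed match, no more than seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Both segments should have positive vertebrate phyloP scores. Rank by minimum free energy of the 3′ region alone. Since the evidence across laboratories is mixed, verify that known triggers rise to the top. Then screen three candidates per miRNA and confirm hits by deleting the endogenous site.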